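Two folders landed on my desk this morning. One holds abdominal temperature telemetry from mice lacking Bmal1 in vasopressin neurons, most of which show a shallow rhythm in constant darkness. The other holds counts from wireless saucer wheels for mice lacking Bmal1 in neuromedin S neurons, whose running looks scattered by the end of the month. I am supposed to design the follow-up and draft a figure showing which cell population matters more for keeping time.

These folders can't rank the populations, because genotype and instrument changed together. Vasopressin knockouts usually hold a weak rhythm in the home cage, but most lose their wheel rhythm after around 10–20 dark days. Neuromedin S knockouts also fade on wheels, while their temperature rhythms resemble those of the vasopressin line. The whole contrast could come from the assay. Here is what I need to do.

1. Above all, I'll compare both lines and their controls using the same readout on the same days of darkness.
2. I'll record for four weeks, since a fortnight can miss the collapse. I expect only a small minority of mutants to be running rhythmically at the end.
3. I'll compute each mouse's chi-square periodogram for the opening seven days and again for the closing seven. Early cycles could carry a month-long analysis over the threshold.
4. I'll mark the loss on actograms and give the fraction rhythmic per window, checking that controls pass with seven days of data and that mutants haven't simply abandoned the saucers.
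5. Every mouse gets telemetry, and half of each genotype get wheels. Loss confined to running points to that output. Loss of both rhythms only in wheel cages points to wheel access. Loss under both housing conditions points to time in darkness.

Even then, I can't say the suprachiasmatic clock has stopped. If we make PER2::LUC slices, I'll follow shell and core separately, cycle by cycle, and check any conflict with behavior by cell-specific fiber photometry. For those traces, I'll subtract a 24-hour moving average, smooth, place each peak midway between the upward and downward zero crossings, and take peak intervals as periods.

The evidence for this assay difference is limited, labs don't all agree, and wheels haven't been shown to cause it. I'll check it in our matched groups before drawing the figure.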